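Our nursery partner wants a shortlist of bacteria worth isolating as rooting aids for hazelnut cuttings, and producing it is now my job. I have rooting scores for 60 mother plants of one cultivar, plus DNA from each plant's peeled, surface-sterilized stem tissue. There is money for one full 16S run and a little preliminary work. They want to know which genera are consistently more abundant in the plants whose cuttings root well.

My ranking will only be as good as the bacterial counts beneath it. Stem DNA is overwhelmingly hazelnut, and general primers could spend the run on its organelles, making real residents look absent.

The preliminary money therefore goes on sequencing a few extracts with chloroplast-discriminating 799F/1193R, cutting out the bacterial band and leaving the longer mitochondrial one. Experience differs between labs, from nearly clean libraries to more than nine-tenths host, so I need my own classified reads. If few are hazelnut, I'll keep that protocol.

Otherwise, I'll get the small-subunit rRNA sequences of whichever organelles persist and design blockers that fit them perfectly and bacteria badly. Each needs a 3′ C3 spacer to prevent extension and a melting temperature above the primers'. They go into the first PCR, initially at five to ten times the primer concentration. I'll sequence three extracts both ways, plus a blank, checking the gain and looking for lost genera.

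Then I'll divide the depth where bacterial rarefaction curves flatten by my lowest bacterial fraction, order at least that many filtered reads per plant, and process all 60 identically before ranking anything.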